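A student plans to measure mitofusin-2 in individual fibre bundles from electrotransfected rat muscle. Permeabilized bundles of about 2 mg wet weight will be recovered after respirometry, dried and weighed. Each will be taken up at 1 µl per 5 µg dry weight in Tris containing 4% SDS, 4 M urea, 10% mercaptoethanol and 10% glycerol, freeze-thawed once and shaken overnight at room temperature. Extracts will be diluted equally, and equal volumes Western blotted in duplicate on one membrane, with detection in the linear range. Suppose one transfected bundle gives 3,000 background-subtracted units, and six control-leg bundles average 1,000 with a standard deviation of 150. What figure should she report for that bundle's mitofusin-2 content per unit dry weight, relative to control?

Mitofusin-2 is anchored in the outer mitochondrial membrane, so it stays with the fibres when permeabilization lets soluble proteins escape. SDS, urea and mercaptoethanol then dissolve the membranes and unfold the proteins. Because buffer is added in proportion to dry weight, every extract represents 5 µg of dry tissue per microlitre. A 2 mg wet bundle gives roughly 0.4 mg of dry material and therefore takes about 80 µl. Equal dilution and equal loading volumes put the same dry mass in each lane, and linear detection makes signal proportional to mitofusin-2.

One might wonder whether dried tissue extracts adequately without homogenization or boiling. These bundles are tiny and already permeabilized, and they spend all night in a large excess of strong denaturant. All receive the same treatment, so any modest shortfall should cancel in the ratio. To create a threefold difference, the controls would have to yield only a third as much of their mitofusin-2 as the transfected bundle, and nothing here suggests that.

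The calculation is therefore 3,000 ÷ 1,000 = 3.0, with no further normalization needed. The controls have a standard deviation of only 15% of their mean, so this bundle lies far outside their spread.

She should report that this bundle contains about 3.0 times the control mitofusin-2 per unit dry weight (300% of control), against 1.00 ± 0.15 for the controls (mean ± SD, n = 6).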